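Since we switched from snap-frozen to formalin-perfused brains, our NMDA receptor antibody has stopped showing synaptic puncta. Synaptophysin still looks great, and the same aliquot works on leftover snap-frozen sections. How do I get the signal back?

Formalin crosslinking has most likely masked the epitope within the crowded postsynaptic density, while vesicular synaptophysin stays accessible. Compare these on adjacent sections, alongside untreated and snap-frozen controls:

1. Heat sections in 10 mM citrate, pH 6, or Tris-EDTA, pH 9, for 20 minutes at 95°C (30 minutes at 80°C if free-floating).
2. Digest with pepsin, often the best treatment for NMDA receptors, at 1 mg/ml in 0.2 M HCl at 37°C. Try 2, 5 and 10 minutes, since overdigestion destroys tissue, then wash thoroughly.

Use adhesive slides, and choose the mildest treatment that restores puncta beside synaptophysin. For future brains, use fresh 4% paraformaldehyde and postfix for only 1 to 2 hours. Glyoxal fixation may also reduce masking, but does not help every antibody, so test it on one brain first. If these fail, return to snap-frozen tissue for this antibody.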